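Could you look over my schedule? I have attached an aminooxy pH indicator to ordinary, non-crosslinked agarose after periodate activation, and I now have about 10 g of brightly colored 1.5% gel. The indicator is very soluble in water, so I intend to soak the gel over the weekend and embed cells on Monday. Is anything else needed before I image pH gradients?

Move the cells back a few days. Agarose can retain even water-soluble dyes for weeks, so after a weekend much of your signal could come from unattached indicator, which can distort gradients and affect cells.

Work away from light, with solvent-resistant filters. Drain the gel and rinse it with 100 mL water, 150 mL acetone and 5 mL DMSO. Dissolve it completely in 20 mL DMSO, allowing about 90 minutes, then add acetone until no more dense solid forms. Filter, rinse with 100 mL acetone and soak overnight in 200 mL acetone. Keep both the dissolution and the soak, since their separate contributions are unknown. Filter again, rinse with 50 mL water followed by 100 mL acetone, and air-dry for two days.

Before adding cells, recast a 1.5% test gel and measure fluorescence recovery after photobleaching. Bleach several 10 µm spots on a confocal microscope and follow them for 500 seconds, extending one to 1–2 hours. The share of lost brightness that returns estimates the mobile fraction. If any detectably returns, purify again.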